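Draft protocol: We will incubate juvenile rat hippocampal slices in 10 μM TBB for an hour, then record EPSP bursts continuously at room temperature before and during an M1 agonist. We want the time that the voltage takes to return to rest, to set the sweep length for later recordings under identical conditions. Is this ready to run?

Comments: A blocker is being paired with a response that several processes shape, which can lead to one pathway receiving credit for another's effect. TBB can slow decay independently of SK channels, and so seem to prevent M1 inhibition of SK. Reports are mixed, and anyone making that claim should check it on apamin-sensitive current.

That mistake requires assigning a mechanism, however, and you are only choosing a recording window. Any slowing by TBB will also occur in the later recordings, so it belongs in your estimate. Proceed as drafted.

1. Record bursts before and during agonist.
2. Measure their return times in milliseconds.
3. Set the sweep comfortably beyond the longest.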